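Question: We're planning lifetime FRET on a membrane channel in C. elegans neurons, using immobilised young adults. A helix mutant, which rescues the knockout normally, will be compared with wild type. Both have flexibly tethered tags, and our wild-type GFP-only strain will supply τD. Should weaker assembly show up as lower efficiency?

Best answer: You're treating a property of one sample as fixed for another, and estimates shift to accommodate whatever such assumptions get wrong. Neutron fits can make sugar-coated oil–water interfaces look too smooth, probably because the prescribed boundary shape leaves out a layer.

Your prescribed quantity is τD. If the mutant's is really shorter, efficiency will be inflated and could mask weaker assembly. If longer, you could see a loss that isn't there.

In a receptor, a mutation far from GFP can alter donor-only lifetime as much as FRET does while leaving function normal, so rescue is no assurance. The cause is unknown, and for your channel it's just a possibility. Make a mutant GFP-only strain, image all four strains each session in the same neurons, and calculate 1 − τDA/τD with each genotype's own amplitude-weighted lifetimes.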